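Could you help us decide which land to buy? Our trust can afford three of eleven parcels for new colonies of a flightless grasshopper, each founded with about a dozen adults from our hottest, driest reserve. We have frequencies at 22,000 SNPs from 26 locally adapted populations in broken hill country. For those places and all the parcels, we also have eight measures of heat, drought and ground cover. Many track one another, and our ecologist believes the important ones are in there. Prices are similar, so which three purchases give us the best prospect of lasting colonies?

Your purchase depends on ranking the parcels well. Use geometric genomic offset, which weights environmental differences by their associations with allele frequencies, and estimate those associations one variable at a time.

It is tempting to put all eight variables into one latent factor mixed model. With 26 populations, however, that model struggles to divide effects among related measures of heat and drought. Its noisy coefficients could steer your money worse than simple environmental similarity would. Separate models count shared effects more than once, but that is likely to cost you less.

1. Standardize the population environments to make X, and transform the parcels with the same means and standard deviations.
2. Put all SNP frequencies passing quality and frequency filters in Y, without selecting outliers. Choose the number of latent factors, K, from a genetic principal component analysis.
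3. In R's LEA package, run `lfmm2(Y, X[, k, drop=FALSE], K=K, effect.sizes=TRUE)@B` for each of the eight variables.
4. Bind the results into B, with L SNP rows and eight columns.
5. Subtract the reserve's scaled environment from each parcel's to get d, and calculate dᵀBᵀBd/L. Do not add up eight single-variable offsets, which would lose the cross terms. The three lowest scores are your provisional purchases.
6. Rank the parcels again by squared Euclidean distance, and by a joint fit to the leading environmental principal components, covering about 95% of variance, with parcels projected onto them. Repeat everything with each population omitted.

Make offers on parcels that stay near the top, and investigate those that move around before committing. The advantage of separate fits has not been validated in the field. The scores also cannot tell your trustees how many colonies will succeed, because they are not probabilities and ignore inbreeding depression, which could matter with a dozen founders.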